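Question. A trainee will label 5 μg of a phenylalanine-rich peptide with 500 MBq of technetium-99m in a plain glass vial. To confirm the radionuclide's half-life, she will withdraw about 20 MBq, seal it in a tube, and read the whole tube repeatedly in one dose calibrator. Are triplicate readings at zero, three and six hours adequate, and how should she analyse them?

Model answer. A tiny quantity meets a supposedly passive solid, whose many weak attractions can remove it from solution. Beads carrying mutant DNA likewise catch some of a protein that prefers the normal sequence. Glass can withhold over 80% of a peptide tracer like this one, even if it is hydrophilic overall, hence the use of silanized vials and modest carrier for preparing doses.

That loss matters, however, only when the answer depends on the amount transferred. Half-life comes from successive readings of one sealed sample, and technetium decays equally fast on a wall or in solution. Her plan is adequate. She should keep the geometry fixed, subtract background, and fit the logarithm of activity against time, expecting a half-life of about six hours.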